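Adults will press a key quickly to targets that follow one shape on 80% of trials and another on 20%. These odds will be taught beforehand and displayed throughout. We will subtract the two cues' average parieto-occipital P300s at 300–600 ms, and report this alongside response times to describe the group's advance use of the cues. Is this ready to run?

The signal here may require acting on information as well as having it, and such measures miss those who stop short. Counts inside an infected four-day zebrafish ear likewise miss macrophages that arrive but, for unknown reasons, stay outside.

The cue P300 can understate knowledge because it probably follows preparation. Laboratories disagree, so a claim about knowledge would need checking across cues at matched speed, and across speeds within one cue. Your participants, however, are given the odds, and use is what you intend to describe. Someone who doesn't prepare ought to score low. Go ahead.

1. Average each cue's trials within participants.
2. Subtract low-probability from high-probability amplitude.
3. Report the difference with response times, as planned.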